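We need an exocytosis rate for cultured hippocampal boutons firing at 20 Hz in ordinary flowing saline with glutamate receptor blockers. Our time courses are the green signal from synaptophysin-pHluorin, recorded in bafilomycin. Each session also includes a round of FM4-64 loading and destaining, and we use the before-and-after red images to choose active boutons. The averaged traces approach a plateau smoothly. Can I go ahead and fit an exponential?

Yes, you can fit these traces as usual. Plain saline becomes a concern when the rate comes from FM4-64 loss, because that dye can stay in the membrane through retrieval and leave fusions undercounted. In that case you would keep a cyclodextrin scavenger flowing during the train and, since reports are mixed, check that FM2-10 destains no faster.

Your rate comes from pHluorin, which brightens when fusion exposes the acidic vesicle interior to the bath. No dye has to leave a membrane to produce that signal. The red images only tell you where to measure, so you need no scavenger.

Subtract the prestimulus baseline from each green trace and normalize to its plateau. Bafilomycin blocks reacidification, so the rise reports the cumulative fraction of recycling vesicles that have fused at least once. Fit F(t) = 1 − exp(−kt), inspect the residuals for systematic departures, and summarize k by coverslip. At 20 Hz, interpret it mainly as the rate at which the recycling pool is mobilized.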